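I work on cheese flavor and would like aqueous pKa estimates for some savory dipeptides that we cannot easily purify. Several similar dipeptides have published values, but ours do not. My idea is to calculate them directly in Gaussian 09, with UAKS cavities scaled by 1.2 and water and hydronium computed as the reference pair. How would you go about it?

IEF-PCM is the customary choice, but with your settings it overestimates free amino acid pKa values by around two units. D-PCM corrects most of that, only when compensated for electron density outside the cavity. That benefit is not established for peptides, so first calculate several published analogues both ways. Use M06-2X/`6-31++G**`, `G03Defaults` and `Surface=SES` throughout, add `ICOMP=4` for D-PCM, and recompute the reference in each model. Adopt D-PCM if it is better and sufficiently accurate. Keep IEF-PCM if it suffices and D-PCM is no better. If both disappoint, fit an offset and reassess.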